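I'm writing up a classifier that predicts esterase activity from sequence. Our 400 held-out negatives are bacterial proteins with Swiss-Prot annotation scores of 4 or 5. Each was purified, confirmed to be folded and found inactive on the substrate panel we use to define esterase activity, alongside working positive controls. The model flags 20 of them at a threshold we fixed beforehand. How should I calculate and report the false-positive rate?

Report 20 out of 400, or 5%, with a 95% Wilson interval of about 3.3% to 7.6%. Hidden enzymes can inflate such a rate when negatives are chosen merely because their database entries lack EC numbers and catalytic-activity annotations. Your negatives were tested directly for the activity being predicted, so there is no need to audit their annotations, and the 20 calls count as model errors. Give the threshold, substrate panel and assay conditions, and present recall on your positives alongside the rate.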